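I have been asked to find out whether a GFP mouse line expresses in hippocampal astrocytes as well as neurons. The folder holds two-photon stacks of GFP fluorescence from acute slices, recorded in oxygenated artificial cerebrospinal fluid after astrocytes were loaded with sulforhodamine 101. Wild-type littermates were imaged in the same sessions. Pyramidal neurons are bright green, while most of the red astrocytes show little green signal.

These images arise when the laser excites GFP inside living cells, so the green signal comes directly from the mature protein. Bright neurons beside faint astrocytes would worry me in aldehyde-fixed sections stained with anti-GFP. There, fixation probably masks epitopes, and I would compare heat-treated sections with unheated neighbors before calling astrocytes negative. But these slices were alive, with no fixative and no antibody. There is nothing to unmask, and the ordinary analysis is appropriate.

First, I will confirm that carriers and littermates were recorded with the same laser power, wavelength and detector gain, and that the settings were sensitive enough to register tissue background.

Second, I will choose a common depth range below the damaged cut surface, excluding swollen cells and planes too deep to give a clear signal.

Third, I will outline astrocyte cell bodies in the red channel with green hidden, so that GFP cannot influence which ones I select. The littermate stacks will show whether the red dye leaks into the green channel.

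Fourth, I will measure mean green intensity inside each outline in single optical planes. A projection could place a bright dendrite over an astrocyte and make it appear positive.

Fifth, I will set a cutoff from wild-type astrocytes at matching depths and apply it unchanged to the carriers.

Sixth, I will divide GFP-positive, dye-labeled cells by all dye-labeled cells for each mouse, then summarize across animals. I will describe neuronal expression separately, identifying pyramidal cells by their position and shape.

If most astrocytes remain at wild-type background, I will report that detectable GFP in this region is mainly neuronal, along with the astrocyte fraction and the cutoff I used.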